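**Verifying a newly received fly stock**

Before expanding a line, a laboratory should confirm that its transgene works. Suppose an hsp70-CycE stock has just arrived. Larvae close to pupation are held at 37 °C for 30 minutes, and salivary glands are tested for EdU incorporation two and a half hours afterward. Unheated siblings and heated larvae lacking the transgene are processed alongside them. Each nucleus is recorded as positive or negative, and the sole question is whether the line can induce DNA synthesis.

The standard 37 °C treatment has one relevant weakness, which is that nuclei begin replicating at widely differing times. Studies of initiation need closely matched stages and therefore use 35 °C. This assay, however, asks only whether replication occurs. By two to three hours, essentially all responding nuclei incorporate label, and early and late starters count equally. Proceed at 37 °C and compare the positive fractions. Widespread labeling in the heated transgenic glands, with little in either control, shows that the line works.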